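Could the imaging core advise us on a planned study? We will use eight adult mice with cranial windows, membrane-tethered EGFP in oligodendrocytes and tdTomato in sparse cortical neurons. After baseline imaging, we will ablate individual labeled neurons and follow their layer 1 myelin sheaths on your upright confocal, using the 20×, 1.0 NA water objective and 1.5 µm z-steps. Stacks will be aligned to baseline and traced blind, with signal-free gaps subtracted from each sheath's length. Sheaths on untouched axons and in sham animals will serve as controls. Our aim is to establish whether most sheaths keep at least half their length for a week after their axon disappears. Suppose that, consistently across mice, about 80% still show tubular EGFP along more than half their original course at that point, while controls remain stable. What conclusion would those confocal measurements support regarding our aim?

Layer 1 lies within reach of a confocal through a clear window, and internodes are typically tens of micrometers long. With a 1.0 NA objective and 1.5 µm steps, I would expect to judge comfortably whether half of one remains. I couldn't resolve individual wraps, but your aim concerns length.

My first concern is whether the tube seen at a week is the original sheath. Neighboring sheaths also carry EGFP, and axial blur can merge them at crossings. However, a neighbor would have to follow the same three-dimensional course for much of an internode to produce your result, and alignment to baseline should expose most such cases. I can imagine occasional mistakes, but not enough to give 80% consistently across mice.

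I also wonder whether debris could pass for a sheath. Membrane-tethered EGFP can linger in fragments, but you are requiring a tubular shape and subtracting dark gaps, so a row of separated ovoids should not score as an intact length. Breaks too small to resolve would be missed, although they are unlikely to hide substantial loss while leaving a smooth tube. Bleaching or a clouding window would tend to make sheaths look shorter, and stable controls argue against both.

Then there is the clock, which starts when tdTomato disappears. Loss of a cytoplasmic label doesn't prove that every axonal remnant has been cleared. Here, though, it follows deliberate destruction of the parent neuron, with untouched labeled axons available for comparison, so degeneration is much the likeliest reading. Remnants inside a sheath would not amount to a surviving axon.

I would therefore go ahead as planned. I would be confident that those measurements support your aim, showing that most of these layer 1 sheaths keep at least half their length for a week after their labeled axon disappears. That is a finding about structural persistence, and it holds whether or not the myelin remains normally compacted.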